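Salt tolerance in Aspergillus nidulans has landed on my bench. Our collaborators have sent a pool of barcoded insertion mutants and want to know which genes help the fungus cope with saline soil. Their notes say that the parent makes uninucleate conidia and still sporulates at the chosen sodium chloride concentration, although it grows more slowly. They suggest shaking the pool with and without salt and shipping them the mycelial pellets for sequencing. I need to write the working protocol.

I would rather ship conidia harvested from plates. Mycelial pellets are tangles of hyphae that never disperse and remix, so a barcode's share may mostly reflect its germlings' luck. Such material can yield replicate correlations around 0.1, while a fresh crop of spores from agar can yield around 0.6. Those expectations are borrowed from one Trichoderma species, and nobody has isolated which part of the procedure helps. I'll run a small version first and see whether replicates agree and known osmotic stress mutants decline.

To begin, I'll recover the pool on rich agar with added vitamins, nucleobases and amino acids. I'll freeze part of the resulting conidia as the baseline and spread the rest on glucose minimal agar with and without salt, in triplicate. The plates stay in the incubator until new conidia are mature, with the timing established for this species in the pilot. Each replicate's whole harvest then gets mixed thoroughly before DNA extraction and barcode sequencing.

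For analysis, only insertions within the middle 90% of a coding region count. Each barcode needs three reads and each gene twenty, totaled across the compared samples. I'll compute log2(barcode's share after growth / its share in the reference), average those values per gene, and divide by the estimated standard error for a t-like statistic. A salt-sensitive call requires fitness under −1.5 and a statistic under −3, first with the baseline as reference and again with the salt-free plates.

Those salt-free plates are what make a spore readout usable, since mutants that always conidiate badly decline on both media and are filtered out. I'll favor genes with several concordant insertions, retest individual strains, and tell our collaborators that many genes may receive no score. If they later want a dose that blocks sporulation, or ask about submerged growth itself, this assay won't answer the question.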